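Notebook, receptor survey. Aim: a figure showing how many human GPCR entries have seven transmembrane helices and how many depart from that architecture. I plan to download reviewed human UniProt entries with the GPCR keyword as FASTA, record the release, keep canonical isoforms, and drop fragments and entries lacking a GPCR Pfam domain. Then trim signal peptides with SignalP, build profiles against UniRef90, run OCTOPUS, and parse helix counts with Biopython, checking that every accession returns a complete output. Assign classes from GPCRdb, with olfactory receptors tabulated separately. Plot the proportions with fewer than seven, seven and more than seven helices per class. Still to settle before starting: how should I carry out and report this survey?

Before plotting anything, let's ask what a count of six or eight would mean. We are selecting reviewed, canonical, full-length entries with a GPCR domain, and the seven-helix bundle is the defining fold of these receptors. Real departures should therefore be rare. OCTOPUS supplies a prediction, so even a modest error rate could produce more apparent exceptions than real ones.

Several sources of error are already handled. Dropping fragments and alternative isoforms removes most truncations, trimming signal peptides removes a common false extra helix, and checking outputs prevents failed jobs from becoming low counts. Separating olfactory receptors stops that large family from swamping the others.

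However, a complete output can still be wrong. GPCR helices contain polar residues and kinks, and the seventh in particular can be weakly hydrophobic and missed. Closely spaced helices can be merged, while hydrophobic stretches in long extracellular regions can be counted as extra spans. Because relatives share these features and have similar profiles, the mistakes can cluster by class. Our figure could then show convincing differences in architecture that mostly reflect where the predictor struggles. A few true exceptions or questionable family assignments may exist, but the counts alone cannot identify them.

We should keep the pipeline and make two changes. First, we should check every entry not scored as seven against its GPCRdb alignment and an experimental structure or confident structural model, classing it as a prediction error, a supported departure or unresolved. Second, we should label the raw plot as OCTOPUS's agreement with the expected seven-helix fold, and report only supported departures as biological exceptions. We can be very confident that, without this distinction, the survey risks presenting prediction error as receptor diversity.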